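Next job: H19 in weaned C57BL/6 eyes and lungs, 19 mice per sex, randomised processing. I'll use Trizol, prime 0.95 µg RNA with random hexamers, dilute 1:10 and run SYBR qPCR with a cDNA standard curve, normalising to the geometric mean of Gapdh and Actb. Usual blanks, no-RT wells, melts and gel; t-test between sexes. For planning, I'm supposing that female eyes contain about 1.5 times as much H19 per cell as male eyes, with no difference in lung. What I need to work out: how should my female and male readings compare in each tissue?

Let's work out what survives normalisation. We measure H19 relative to Gapdh and Actb, so a per-cell difference carries through provided those references are similar per cell in both sexes.

Could female and male eye samples differ in some general way that shifts every normalised transcript? Differences in eye size, RNA yield or reverse transcription largely affect target and references together, so they cancel. To create or erase a 1.5-fold effect, the references' geometric mean would need to differ by about 1.5-fold relative to other transcripts. Both genes are autosomal, the mice share a strain and stage, and processing is randomised, so that is unlikely. We would also probably see it as a sex difference in raw reference Cq values at equal RNA input.

We should therefore expect normalised H19 in female eyes to be about 1.5 times the male value, and a female-to-male ratio of about 1 in lung. At near-perfect efficiency, female eye H19 will cross threshold about 0.6 cycles earlier after reference correction, with no shift in lung. With 19 mice per sex, the eye difference should be detectable if the between-mouse standard deviation is roughly half a cycle or less.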